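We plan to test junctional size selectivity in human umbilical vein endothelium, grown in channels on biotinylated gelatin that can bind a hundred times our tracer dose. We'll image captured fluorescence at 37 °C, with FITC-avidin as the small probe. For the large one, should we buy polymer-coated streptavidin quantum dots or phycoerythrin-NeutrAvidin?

Saturating the gelatin is the usual concern, but your hundredfold reserve takes care of that. I'd look instead at whether your two probes would differ in material as well as size.

Comparing large with small describes a sieve only if both go through it. A probe with a different surface may find another way across, and its rate then says little about the holes.

Your sieve is the junctions. In cultured rat microvascular endothelium, proteins pass there, but these dots appear to cross the much larger area of the cell bodies, possibly because of their coating. Their baseline apparent permeability can be about four times avidin's. If your cells behave likewise, sound junctions would seem to have no selectivity.

That is only a suspicion for human cells, but size predicts permeability only among tracers sharing a route, so buy the phycoerythrin-NeutrAvidin. Perfuse each protein at about 0.1 µM in 1% albumin, and image every two minutes for twenty minutes, flushing briefly each time. Baseline deposits will be faint, so finish with 10 nM platelet-activating factor and overlay them on cell outlines. If both proteins use junctions, you should see lines along the borders or spots where three cells meet.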